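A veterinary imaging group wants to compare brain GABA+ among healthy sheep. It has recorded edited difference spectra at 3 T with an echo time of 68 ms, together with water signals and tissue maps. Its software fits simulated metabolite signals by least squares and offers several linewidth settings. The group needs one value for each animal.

Taking the closest fit could misrank the sheep. Write the signal as G + M + X, meaning GABA, macromolecules and an unrelated 3.2 ppm feature. With only G modelled, least squares rewards widening it until its area approaches G + M + X. The residual vanishes, but variation in X now masquerades as GABA+. A narrow component largely leaves X behind.

Hence, select settings whose plotted GABA excludes 3.2 ppm over a flat baseline. Because G increases with grey matter fraction, compare rank correlations against that fraction, using water-referenced, tissue-uncorrected estimates. This reasoning comes from human fits, so look for X in the mean sheep spectrum.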